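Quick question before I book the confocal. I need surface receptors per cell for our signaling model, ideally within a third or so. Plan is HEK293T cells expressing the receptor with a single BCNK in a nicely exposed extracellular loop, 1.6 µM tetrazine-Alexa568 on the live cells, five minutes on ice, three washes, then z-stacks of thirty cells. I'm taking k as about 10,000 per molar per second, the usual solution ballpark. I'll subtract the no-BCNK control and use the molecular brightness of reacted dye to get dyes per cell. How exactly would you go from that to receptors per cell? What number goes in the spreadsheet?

Receptors per cell equals specific dyes per cell divided by the fraction of surface receptors labeled. With the proposed rate constant, 1.6 µM for 300 seconds gives an exponent of 4.8 and about 99 percent labeling, which suggests simply dividing by one.

That depends heavily on a borrowed constant. BCN reaction rates vary widely with the tetrazine, cooling slows them, and even an exposed loop sits among glycans near a charged membrane that may disfavor the anionic dye. A threefold slower reaction gives about 80 percent labeling, which is tolerable. A tenfold slower one gives 38 percent, which is not, and nothing stated excludes it.

Other receptors may never react. BCN can be damaged during its hours in the cell and medium, for example by thiol addition, and amber readthrough can insert a natural amino acid. Both leave surface receptors that no amount of tetrazine will reveal. A labeling plateau would therefore show only that the reactive sites were used up, and subtracting the no-BCNK control cannot recover the missing ones.

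The later steps look safer. Ice suppresses internalization, the covalent label survives washing, and using reacted dye for brightness accounts for tetrazine quenching. The labeled fraction remains the main uncertainty, with a substantial risk of undercounting by more than a third.

The spreadsheet should therefore contain background-subtracted dyes per cell divided by a measured fraction, and no defensible value for that fraction follows from these details alone. Measure it once under the exact protocol, using a saturating, cell-impermeant ligand or Fab of known dye stoichiometry and calibrated brightness in a well-separated color, on parallel cells to avoid energy transfer. The ratio of click dyes to independently counted receptors is the divisor. Until then, enter the dye count as a probable lower bound on receptor number.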